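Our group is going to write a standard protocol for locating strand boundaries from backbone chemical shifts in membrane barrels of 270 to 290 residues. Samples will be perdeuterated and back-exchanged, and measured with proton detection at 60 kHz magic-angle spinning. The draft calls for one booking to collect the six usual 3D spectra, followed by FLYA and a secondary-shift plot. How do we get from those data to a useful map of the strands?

Add one complete pair of linking spectra to the booking, either the 4D (H)COCANH and (H)(CO)CACONH or the 3D (H)N(CO)(CA)NH and (H)N(CA)(CO)NH. The need follows from tracing the map back to its data.

1. A secondary shift is the observed shift minus the random-coil value for that residue type. A run of negative values of Δδ(CA) − Δδ(CB) indicates a strand. Locating a boundary therefore requires assigned residues on both sides of it.

2. Assignments come from connecting amides. (H)CANH, (H)CO(CA)NH and (H)(CA)CB(CA)NH tie each amide to its own carbons. (H)(CO)CA(CO)NH, (H)CONH and (H)(CA)CB(CA)(CO)NH tie it to those of the preceding residue. FLYA fits the peaks expected from the sequence to those measured.

3. A chain of N residues with assigned fraction f supplies at most fN points for the plot. With six spectra, plan on f being about 1/4 even at excellent resolution. For N = 280, some 210 positions would be blank.

4. Either pair brings f to about 1/2, a gain of around 70 residues. Further spectra add only 0.05N to 0.10N, or roughly 15 to 30 residues. These fractions are empirical and rest on a single barrel, so have users calculate f for each new protein.

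5. To obtain f, define the experiments in a custom library and set tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei. Use ten runs, a population of 50 and 15,000 iterations. Keep shifts with at least 80% agreement, and count only stretches of two or more residues, each with at least two assigned backbone atoms.

6. Verify those assignments in the spectra, correct the carbon shifts for deuterium isotope effects, and plot the secondary shifts.

Write eight spectra into the protocol as the default, and mark strand boundaries wherever verified stretches span them.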